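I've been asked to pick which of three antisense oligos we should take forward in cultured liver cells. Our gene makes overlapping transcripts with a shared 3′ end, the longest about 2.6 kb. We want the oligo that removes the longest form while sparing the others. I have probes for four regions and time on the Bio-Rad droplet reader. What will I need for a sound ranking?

My ranking depends on regions from one molecule showing up together. Either one-step or two-step reverse transcription can lose that linkage, and I would mistake the pieces for spared short transcripts.

At this length I'll make cDNA first, using SuperScript IV, one gene-specific primer downstream of all four regions, and no hexamers. That keeps enough linkage to tell forms apart, though it has no head-to-head comparison behind it. I need 500 ng of DNase-treated RNA with an integrity number above 9, since degradation would also resemble selective knockdown. I'll dilute into multiplex supermix until under 20% of droplets hold any target.

Middle-length calls could be unfinished cDNAs, so they shouldn't decide the winner.

Labs get different results with these workflows, so I'll first run replicates of a nearly intact synthetic long form, with a no-reverse-transcriptase control. If its Poisson-corrected intact fraction falls far below electrophoresis, I'll recheck the standard, then change priming or workflow and repeat. When they agree, I'll rank the oligos.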